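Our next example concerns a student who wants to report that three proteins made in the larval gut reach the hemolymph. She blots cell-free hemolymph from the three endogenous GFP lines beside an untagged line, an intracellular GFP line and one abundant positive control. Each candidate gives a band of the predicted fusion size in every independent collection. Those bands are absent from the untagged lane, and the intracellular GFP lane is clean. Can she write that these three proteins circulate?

Yes, she can. Remember when these blots mislead us. They may miss half or more of real circulating proteins, even well-transcribed ones. So before interpreting blanks or grading a list by its confirmation rate, we measure how often comparably tagged, known circulating proteins are detected.

But all three of her candidates appeared, and her claim covers only those three. There is no miss to explain. Her bands repeat, have the right size, and exceed background and leakage. Her existing controls suffice, and she should report the bands as evidence of circulation.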